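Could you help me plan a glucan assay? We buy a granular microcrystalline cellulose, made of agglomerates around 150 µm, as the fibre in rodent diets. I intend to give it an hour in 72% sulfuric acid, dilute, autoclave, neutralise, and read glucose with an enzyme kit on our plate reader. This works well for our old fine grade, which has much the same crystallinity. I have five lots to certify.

Settle the swelling time before certifying anything. Some agglomerated grades dissolve only partly in an hour, and crystallinity gives little warning. Your kit would make a good lot look impure.

1. Ball-mill and dry some of one lot. Accurately weigh six portions of about 5 mg, and include your old grade as a control.
2. Wet each thoroughly with 50 µL of 72% (w/w) acid. Leave three for one hour and three for four hours, all at room temperature.
3. Add 1.45 mL of water, autoclave beside sugar standards for an hour at 121 °C, and spin down to reveal residue.
4. Assay the neutralised supernatant. Glucan percentage is 100 × total glucose mass × 0.90 ÷ (dry mass × fractional standard recovery).

If glucose rises, adopt the longer swell. Four hours rests on narrow evidence, so measure xylose and mannose separately once and confirm that they hold steady. If several percent of the mass is still missing after counting them, check lignin and extractives and state the gap on the certificate.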